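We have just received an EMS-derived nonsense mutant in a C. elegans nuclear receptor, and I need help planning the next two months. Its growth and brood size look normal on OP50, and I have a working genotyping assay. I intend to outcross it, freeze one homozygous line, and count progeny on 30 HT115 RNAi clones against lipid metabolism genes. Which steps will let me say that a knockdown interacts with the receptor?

The essential addition is to compare your outcrossed worms with a second receptor allele on HT115 alone. Healthy broods on OP50 cannot clear the background. The copper-importer mutation hidden in RB2355, for instance, does little on that diet, yet causes severe delay and smaller broods on HT115 even without RNAi. How often other stocks behave this way is unknown, so test yours as follows.

First, start making a CRISPR deletion of the receptor in your wild type.

Second, grow the received mutant and wild type on OP50 and on empty-vector HT115, adding the deletion when it is ready. Use bleached eggs and separate seeding cultures, because a lawn containing only 1% OP50 can give false reassurance. Follow three replicates of over 50 animals to mid-L4, allowing five days or longer, and count broods too.

Third, outcross and save several homozygous lines. The chance of keeping a passenger mutation is (1 − r)^n, with r the recombination fraction and n the number of selected meioses. At 5 cM, it is about three in four after six rounds.

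Fourth, repeat the assay for every line on pure HT115, with siblings on OP50. Keep those that carry your allele and match the deletion. Delay in a line that has lost your allele indicates a separate cause.

Fifth, if the extra delay remains, either adopt the deletion or trace the cause. Rescue by 10 µM copper chloride would suggest copper shortage without naming a gene. You would still need mapping, sequencing and transgenic rescue, followed by recombinants genotyped at both sites. Leave the supplement out of the RNAi plates.

Finally, set the counting window, compare each knockdown with that genotype's empty-vector brood, and reproduce interactions in the deletion. Any diet effect common to both alleles and rescued by the receptor belongs in your baseline.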